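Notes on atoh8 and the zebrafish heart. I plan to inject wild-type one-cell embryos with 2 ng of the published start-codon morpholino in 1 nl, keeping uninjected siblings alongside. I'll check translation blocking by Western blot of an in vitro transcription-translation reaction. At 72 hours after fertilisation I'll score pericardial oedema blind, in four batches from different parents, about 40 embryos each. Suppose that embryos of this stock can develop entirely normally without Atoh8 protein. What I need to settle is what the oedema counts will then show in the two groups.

If these embryos develop normally without Atoh8, successful knockdown cannot itself cause oedema. The counts will match, however, only if injecting the morpholino does nothing else, and uninjected siblings do not control for that.

Injection injury is one possibility, but 1 nl is a routine volume, and competent delivery should harm few embryos. The oligonucleotide is the larger concern. Morpholinos can bind partly matching transcripts, disturb splicing and activate p53 or innate immune responses. Pericardial oedema is among their commonest non-specific effects, because many disturbances of the heart, vessels or kidney end in fluid accumulation by 72 hours.

A dose of 2 ng is modest, which makes gross toxicity less likely, but it still supplies roughly 0.2 pmol, or about a hundred billion molecules, vastly exceeding the intended transcript. Sequence-specific off-target binding is therefore quite feasible. Publication does not establish specificity, and if this sequence was adopted because it produced a heart phenotype, that effect would have to be off-target in a stock that does not need Atoh8. The Western blot shows only that the morpholino can block its intended target in vitro. Blind scoring across four clutches would faithfully reproduce any artefact.

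The likeliest result is therefore more oedema in the injected embryos, with little or none in their uninjected siblings, even though Atoh8 is dispensable. The frequency cannot be calculated from these facts, and an excess would not show that the heart needs Atoh8. The decisive comparison is between validated atoh8 null mutants and their wild-type siblings, each with and without morpholino. Normal uninjected mutants that develop oedema after injection would establish an off-target effect. A dose series, a mismatch control and a second, non-overlapping morpholino would help, but would not replace that test.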